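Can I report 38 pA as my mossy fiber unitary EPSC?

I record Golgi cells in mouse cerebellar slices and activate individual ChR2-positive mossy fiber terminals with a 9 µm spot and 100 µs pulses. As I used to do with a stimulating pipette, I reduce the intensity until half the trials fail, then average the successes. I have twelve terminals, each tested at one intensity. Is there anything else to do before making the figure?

Best answer: That figure could understate the connection two- to threefold. A pipette sends a fully formed spike into a resting terminal. Barely sufficient light probably depolarizes the terminal slowly, admitting less calcium, and can yield late, scattered, miniature-sized successes. Reports disagree on how general this is, so test it in your slices.

Look at your existing latencies first, searching out to at least 10 ms. Variable delays of several milliseconds are a warning.

Then, for each new terminal, collect 80–100 sweeps at each of several energies, starting below threshold. Graph success size, failures, latency and latency SD. Use the lowest energy where size and failures stop changing, with roughly 1–2 ms latency and 0.1–0.2 ms jitter. Some failures can persist. Report only amplitudes from this plateau.

Your evidence for a single fiber now comes from the spot. Move it 2 µm at a time at working energy, and require the response to vanish within about 9 µm. Distrust any second amplitude step. Finally, verify TTX block and compare with miniature and electrically evoked currents.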